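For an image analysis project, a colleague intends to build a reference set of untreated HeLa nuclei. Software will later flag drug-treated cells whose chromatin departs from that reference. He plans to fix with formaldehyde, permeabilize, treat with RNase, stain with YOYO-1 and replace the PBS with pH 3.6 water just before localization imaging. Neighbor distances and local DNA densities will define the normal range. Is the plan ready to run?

A reference collected this way would define shrunken nuclei as normal. Fixation does not stop sudden acid from contracting them, and in this water they lose around 40% of their volume within ten minutes. His distances would be too short and his densities too high, and every later drug call would rest on that baseline. Rescaling cannot be assumed to recover the fine structure his software uses.

The essential change is to lower the pH over hours. He should seal the washed cells in PBS containing glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and glucose at 10% (w/v), mixed fresh each time because an aged batch is already acidic. A companion slide should pass below pH 4 at about three hours and level off near 3.7 by five. He can record once separate flashes appear under 1–2 kW/cm² near 490 nm.

This greatly reduces distortion at confocal resolution, although finer changes remain possible. Localizations should also be denser, a gain that oxygen removal could explain. He should prepare both reference and treated cells this way.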